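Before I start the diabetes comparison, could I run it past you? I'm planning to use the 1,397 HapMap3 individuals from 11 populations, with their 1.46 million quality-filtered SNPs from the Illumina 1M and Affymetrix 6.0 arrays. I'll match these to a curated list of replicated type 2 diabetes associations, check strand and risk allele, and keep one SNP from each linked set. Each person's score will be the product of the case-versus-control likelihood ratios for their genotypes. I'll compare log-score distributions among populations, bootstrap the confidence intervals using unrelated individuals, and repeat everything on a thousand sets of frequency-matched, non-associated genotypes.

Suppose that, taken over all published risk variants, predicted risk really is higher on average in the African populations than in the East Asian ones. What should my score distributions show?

My first thought is whether the variants you can score fairly represent the published ones, since the arrays contain only a preselected subset. To erase or reverse the difference, the missing variants would have to carry most of the African excess, with those retained being neutral or leaning the other way.

That seems unlikely to me. Many of the well-replicated, larger-effect common diabetes associations were discovered with these arrays or by imputation from HapMap, so they or close proxies should be well represented. Rare and population-specific variants will be covered less well, but rare ones generally contribute little to a population mean, and many newer common ones have small effects. I'd expect the omissions to change the size of the gap more readily than its sign. Tallying which loci fail to match, with their weights and population frequencies, would show whether anything influential is missing.

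I also wonder about European-biased discovery and markers that tag causal variants less well in Africans. Those could matter greatly if you were inferring actual disease risk. But your supposition concerns predicted risk from published variants, so those limitations are shared by your score and the quantity it estimates. Checking alleles and keeping one SNP per linked set deals with the main ways the calculation itself could go wrong.

So I'd expect the African log-score distributions to be shifted upward relative to the East Asian ones, with roughly bell-shaped curves and considerable overlap between individuals. Populations within each region should broadly agree, and the bootstrap interval for the mean difference should exclude zero unless the gap is small. The control differences should centre near zero, although drift will spread them out, so a real gap need not fall in their extreme tail. I'd report the shift as higher predicted risk from known variants.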